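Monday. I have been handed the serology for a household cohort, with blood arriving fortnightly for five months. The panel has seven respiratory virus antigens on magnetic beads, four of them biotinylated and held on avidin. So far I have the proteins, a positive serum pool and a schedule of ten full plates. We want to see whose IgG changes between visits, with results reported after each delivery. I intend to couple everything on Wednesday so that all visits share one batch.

A hasty analysis could report ageing beads as changing antibodies. If I refrigerate the batch, fragile antigens may read higher or lower within weeks, particularly my biotinylated four. Scaling a whole plate cannot undo opposing shifts.

So Wednesday must end with single-run tubes at −80°C, shielded from light. The beads can take one freeze-thaw in our usual buffer, which is PBS at pH 7.4 containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. After blocking, I will count out 60,000 per region per tube, covering 96 wells at 500 each with 25% extra. Fourteen sets will leave me spares.

Will my particular proteins cope? I will hold one set at 4°C and, after 24 hours, run triplicate serum dilutions on it beside a thawed set. I want matching curves, with 100 × SD / mean between conditions generally under 10%. Anything failing gets small, fresh couplings instead.

Each run gets newly thawed, pooled beads, and leftovers never return to the freezer. Five months fits the six-month working limit, but that is only one laboratory's experience. I will plot freshly thawed control serum for every antigen, within its linear range, and investigate movement either way.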